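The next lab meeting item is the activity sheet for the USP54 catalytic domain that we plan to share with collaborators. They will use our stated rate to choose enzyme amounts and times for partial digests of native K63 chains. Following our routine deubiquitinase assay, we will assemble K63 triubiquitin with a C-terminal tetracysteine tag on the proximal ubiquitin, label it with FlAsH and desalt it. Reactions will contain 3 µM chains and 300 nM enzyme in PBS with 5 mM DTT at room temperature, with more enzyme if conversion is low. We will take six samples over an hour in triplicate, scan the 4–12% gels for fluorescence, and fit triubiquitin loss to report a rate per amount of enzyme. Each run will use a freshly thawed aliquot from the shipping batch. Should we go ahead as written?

My first thought is that this is a sensible assay, but our collaborators need a rate for native chains, and we would be measuring a modified substrate. What could make those differ?

Linkage and length seem fine, since USP54 prefers K63 chains and triubiquitin is long enough for efficient cleavage. Fresh aliquots from the shipping batch address storage and lot differences. Six time points should reveal curvature from substrate depletion or product inhibition.

I have more trouble dismissing the label. Its position on the proximal C terminus makes obstruction less likely, but FlAsH is an arsenical, normally used with ethanedithiol. USP54 depends on a catalytic cysteine and has cysteine-coordinated structural zinc, so arsenical binding or zinc removal by residual dithiol could inhibit it. Desalting reduces free reagent but does not guarantee its removal. DTT may protect the enzyme, yet it could also help release FlAsH from the tag. Success with other deubiquitinases doesn't settle this one.

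Would we notice? Triplicates would share the bias, and fluorescence shows only labeled material. Adding enzyme when conversion is low could actually conceal it: 300 nM enzyme might be largely inactivated by a trace contaminant that a higher dose overwhelms. We would then report too low a rate, and our collaborators would overdigest their chains.

So I wouldn't go ahead quite as written. I would first run labeled chains beside untagged K63 triubiquitin that has never met the labeling reagents, at identical concentrations, reading both by total-protein stain. If the rates agree, we proceed with the routine assay. If they differ, the sheet gets the native rate and its assay conditions.

I am confident that native chains will be cleaved. Slower cleavage of the FlAsH preparation is only an inferred risk, but plausible enough to justify that comparison before we share a number.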